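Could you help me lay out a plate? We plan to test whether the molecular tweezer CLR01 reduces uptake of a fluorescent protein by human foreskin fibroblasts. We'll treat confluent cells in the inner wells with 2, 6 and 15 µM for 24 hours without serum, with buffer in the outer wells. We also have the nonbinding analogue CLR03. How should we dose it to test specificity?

Evaporation is the usual worry with a day-long incubation, but your ring of buffer wells should limit it.

More important is that your conclusion rests on a control presumed to do nothing. If a control lowers the readout itself, it conceals part of the treatment's effect. In bacteria, for example, inducing an empty expression vector too early can slow growth, for unknown reasons, and mask inhibition by a test protein.

For CLR03 to mislead you by harming cells, its dose must be high enough. In serum-free foreskin fibroblasts it reduces 24-hour viability above 16.7 µM, whereas CLR01 is tolerated up to 50 µM. Higher CLR01 doses therefore have to be compared with vehicle. But you are using those same conditions and stopping at 15 µM, where both are tolerated.

So match every dose as usual. Run CLR03 at 2, 6 and 15 µM, include your normal vehicle wells, and compare the compounds at each concentration.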